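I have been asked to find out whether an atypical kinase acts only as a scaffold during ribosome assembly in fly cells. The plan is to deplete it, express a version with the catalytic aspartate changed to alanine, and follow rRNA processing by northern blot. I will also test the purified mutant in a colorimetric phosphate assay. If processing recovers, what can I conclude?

Recovery would tell me that the mutant supports processing. To say more, I need to know whether it can split even one ATP, since one per particle may be enough. Human RIOK1 D324A is called kinase-dead, yet it most likely splits ATP: on matured 40S subunits, its active-site density fits ADP and a phospho-aspartate. My colour assay could miss products held like that, so the fly mutant needs a better test.

I need a single-turnover time course with alpha-labelled ATP on wild type, my mutant and a binding-deficient control, each with and without particles. The essential step is to denature the samples so that bound ADP gets counted. I will measure free phosphate alongside.

If the mutant makes more ADP than the control, it splits ATP, and I will try comparing buffer, ATP and non-hydrolysable AMP-PNP on stalled particles. Stimulation by AMP-PNP would argue against a need for hydrolysis.

I will call catalysis dispensable only if wild type alone exceeds the control and the mutant rescues at native levels without endogenous kinase.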